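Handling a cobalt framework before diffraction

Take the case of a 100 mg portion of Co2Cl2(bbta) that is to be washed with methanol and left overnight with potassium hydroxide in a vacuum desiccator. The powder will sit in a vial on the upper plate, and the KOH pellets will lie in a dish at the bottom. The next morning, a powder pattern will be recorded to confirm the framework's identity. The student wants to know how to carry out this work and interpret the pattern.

The pellets and the powder are in separate containers. Potassium hydroxide is not volatile at room temperature, so it acts here only as a drying agent and delivers no hydroxide to the sample.

These two substances do cause trouble in another operation. When Co2Cl2(bbta) is soaked in aqueous KOH to make Co2(OH)2(bbta), significant Co(OH)2 can remain alongside the product. The support for this is a small amount of diffraction work, and laboratories differ in what they find. Chemists performing that exchange therefore default to 1 M aqueous ammonia and check their own product by powder diffraction. Concentrated hydroxide may pull cobalt from the linker, or it may precipitate leftover cobalt. Either process requires the base to reach the solid, which does not happen in this desiccator.

The ordinary procedure applies.

1. Wash the powder with methanol and collect it by filtration, drawing off as much liquid as possible so that it dries quickly.
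2. Transfer it to a labeled vial and spread it in a thin layer. Cover the mouth with perforated foil, as for any fine powder dried under vacuum.
3. Put fresh pellets in the bottom dish, replace the plate, and stand the vial on it.
4. Close the desiccator, evacuate it gradually, and leave it overnight.
5. In the morning, release the vacuum slowly and remove the vial.
6. Press the powder gently into a flat layer on the sample holder and record the pattern with the usual settings for cobalt compounds.
7. Compare the peak positions with those calculated from the known structure. Relative intensities can vary with pore contents and crystal orientation.

Expect the pattern of the chloride framework. When the positions match, record the sample as Co2Cl2(bbta) and pass it on for its intended use.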